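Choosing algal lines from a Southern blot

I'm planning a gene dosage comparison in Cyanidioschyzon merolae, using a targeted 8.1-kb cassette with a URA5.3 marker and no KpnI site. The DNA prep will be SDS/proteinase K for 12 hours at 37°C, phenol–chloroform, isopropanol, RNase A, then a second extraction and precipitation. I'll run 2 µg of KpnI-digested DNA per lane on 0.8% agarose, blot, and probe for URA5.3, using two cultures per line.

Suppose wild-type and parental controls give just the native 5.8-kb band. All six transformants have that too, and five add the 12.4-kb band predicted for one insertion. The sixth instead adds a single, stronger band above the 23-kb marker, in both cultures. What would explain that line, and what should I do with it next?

Let's follow the URA5.3 sequence from cell to band. C. merolae has no rigid wall, so SDS and proteinase K should release its DNA readily. We lose some at the phenol interfaces and in each precipitation, but native and inserted copies are lost together, and RNase removes RNA that would inflate our 2 µg. Pipetting shears long molecules, which would weaken or smear a large band without creating a discrete one.

Next comes KpnI, where we could worry that incomplete cutting has left a single insertion on an oversized fragment. But the native locus is in the same tube. A digest poor enough to eliminate the 12.4-kb band should also shift much of the 5.8-kb band and leave intermediates. We see a normal native band and one extra band in both cultures, so that explanation doesn't hold up.

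On the gel, fragments above roughly 20 kb crowd together, so we lose size information. During blotting, large fragments are the likeliest to stay behind. The stronger signal therefore appears despite a bias against it, which suggests more probe targets per fragment. Because the cassette has no KpnI site, each tandem copy adds 8.1 kb to the same fragment, giving 20.5 kb for two and 28.6 kb for three. A single off-target insertion could also give a large fragment, but wouldn't explain the extra intensity.

We most likely have a tandem array of about three or more cassettes, probably at the intended locus. We should keep this line out of the single-copy group, check both target junctions by PCR, and count copies by qPCR or digital PCR against a single-copy gene. An enzyme that cuts once in the cassette should release a strong 8.1-kb band if the repeats are head to tail. If copy number holds over passage, we can use it as the high-dosage line, measuring expression because it needn't scale with copies.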